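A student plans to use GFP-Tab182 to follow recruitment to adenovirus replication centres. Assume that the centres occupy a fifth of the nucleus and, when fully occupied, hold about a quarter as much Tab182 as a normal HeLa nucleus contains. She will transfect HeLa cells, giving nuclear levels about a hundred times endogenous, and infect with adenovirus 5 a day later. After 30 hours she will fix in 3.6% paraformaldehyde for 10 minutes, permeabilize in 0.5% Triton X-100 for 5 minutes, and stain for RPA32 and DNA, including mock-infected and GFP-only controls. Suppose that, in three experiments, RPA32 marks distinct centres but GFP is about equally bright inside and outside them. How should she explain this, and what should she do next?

Before reading even fluorescence as a failure of recruitment, I want to know how much contrast recruitment could produce. If a normal nucleus contains one unit of Tab182, the centres can bind 0.25 units in a fifth of the volume. That adds a local concentration of 1.25 times the normal nuclear average. Transfection supplies about a hundred times that average, nearly all of it unbound and spread through the nucleus, including the centres. Fully occupied centres would therefore be only about 1% brighter than their surroundings, well below ordinary nuclear texture. Fixing before permeabilizing preserves that free pool.

I also consider that adenovirus 5 can promote Tab182 degradation. It would have to remove well over 90% of the excess to reveal useful contrast, and persistently bright nuclei would argue against that. It matters more at native levels, where 30 hours may be too late.

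The GFP tag might impair recruitment, but I cannot judge that here, since working and defective fusions would look the same.

She should report the result as uninformative about recruitment, because overexpression would conceal even saturated centres. Next she should stain endogenous Tab182, tag the endogenous gene or express the fusion at near-native levels. At a normal total level, the same assumptions give centres roughly two to three times brighter than the surrounding nucleoplasm. I would include earlier time points and monitor Tab182 abundance by blotting. A brief detergent extraction before fixation, alongside the GFP-only control, could also uncover a bound pool.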